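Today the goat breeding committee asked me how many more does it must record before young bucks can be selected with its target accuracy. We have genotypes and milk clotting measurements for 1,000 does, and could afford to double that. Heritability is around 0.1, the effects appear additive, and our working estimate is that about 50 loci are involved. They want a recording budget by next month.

The usual approach is to plot GBLUP accuracy against reference size and read off the number needed, but that assumes GBLUP makes the best use of these records. With about 50 QTL it may not, since its equal marker variances gain almost nothing from sparsity. A tuned random forest can do better, especially at our low heritability and with 1,000–2,000 animals. I could end up budgeting for records we do not need.

I will simulate nested references of 1,000, 1,500 and 2,000 does, tune on a separate replicate, and run both models on the same 20 replicates. I will correlate predictions with the next generation's true breeding values and calculate paired differences with standard errors. The budget will follow from the smallest reference that reaches the target.

My biggest risk is the locus count, so I will rerun with 100 and 5,000 QTL and check our top regions' share of variance. Extra loci erode forest accuracy but scarcely affect GBLUP. The expected margin is modest and rests on one simulation design, so I will also cost the GBLUP option.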